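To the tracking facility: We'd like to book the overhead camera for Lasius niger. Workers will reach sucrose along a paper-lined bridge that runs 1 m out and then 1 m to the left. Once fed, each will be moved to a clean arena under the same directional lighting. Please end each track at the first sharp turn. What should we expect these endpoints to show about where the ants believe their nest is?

Reply: Your tracks would end on a manoeuvre that the ants also have to perform to get home. With any route that changes direction, such a cutoff can confuse an intermediate waypoint with the destination, because both are followed by a turn.

The endpoints might therefore reflect the bridge's corner, and you would credit the ants with a badly misplaced nest. The harvester Veromessor pergandei can turn onto its next leg without pheromone or familiar views, probably using its internal reckoning of position. We can't say whether Lasius does so. It might instead head directly for the fictive nest.

We suggest keeping five minutes per worker and segmenting at turns over 60° maintained for 20 cm, checking that this length suits your smaller route. We would Rayleigh-test the headings after each turn. Clustering on the inner leg's homeward bearing would support retracing, whereas scatter in an adequate sample would be consistent with search. Please don't exclude turns made short of 1 m, since Veromessor turns at around 40–80% of the distance. We'll classify them by the direction taken afterwards.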